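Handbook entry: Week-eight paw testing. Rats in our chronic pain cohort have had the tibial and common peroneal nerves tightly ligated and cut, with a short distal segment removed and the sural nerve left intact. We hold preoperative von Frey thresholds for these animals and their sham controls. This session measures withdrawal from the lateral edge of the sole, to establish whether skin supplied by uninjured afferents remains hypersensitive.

1. Check the operation in the surgical record, because it determines which axons could supply the paw. After L5 spinal nerve ligation and transection, axons can skirt the knot and reach the paw in three to four weeks, making late responses ambiguous. This cohort had spared nerve injury, in which regrowth typically ends in a neuroma without reaching its targets. The standard procedure therefore applies, with no second transection or root recording.

2. Let each rat settle on the mesh floor until exploration stops, since walking can be mistaken for withdrawal.

3. Apply the filaments to the same lateral plantar site used at baseline. This keeps the stimulus within sural territory and makes the sessions comparable.

4. Use the original threshold procedure with group labels concealed, because changes in technique and the tester's expectations can both shift scores.

5. Compare the change from baseline between injured and sham rats, which controls for age and repeated handling. Report a greater fall after injury as hypersensitivity to stimulation of the spared sural territory.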